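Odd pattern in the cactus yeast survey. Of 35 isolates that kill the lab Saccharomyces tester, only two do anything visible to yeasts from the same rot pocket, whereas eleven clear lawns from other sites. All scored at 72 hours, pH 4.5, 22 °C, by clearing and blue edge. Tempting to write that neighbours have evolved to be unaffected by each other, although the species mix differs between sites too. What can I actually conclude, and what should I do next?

You can conclude that visible killing of neighbours was rarer under these conditions, but not that they are unaffected or that resistance evolved. Species composition could explain it, as could simply testing more foreign lawns per killer. Killers may also have already eliminated their sensitive neighbours.

First recalculate kills per pair tested, by target species, counting clones from one pocket only once. Then cross the eleven killers and the two local inhibitors against local and foreign isolates of the same species, ideally three of each, in duplicate across several pockets. Keep plates for two weeks and note growth or texture changes, since a lawn can respond without dying, forming a late white ring of elongated cells. Whether cactus yeasts do this is unknown, so compare cell shape beside spots, in distant lawn and, where possible, beside cured producers.

If the gap disappears within species, composition is the likely explanation. If it persists, you can report local resistance to killing, though evolution and filtering both remain possible.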